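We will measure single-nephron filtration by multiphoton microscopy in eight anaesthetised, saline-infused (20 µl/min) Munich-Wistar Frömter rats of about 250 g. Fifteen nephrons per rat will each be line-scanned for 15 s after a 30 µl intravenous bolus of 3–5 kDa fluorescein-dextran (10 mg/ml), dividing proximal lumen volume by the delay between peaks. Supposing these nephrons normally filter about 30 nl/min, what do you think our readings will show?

A dextran of 3–5 kDa is freely filtered, so each bolus sends a pulse of fluorescence down the early proximal tubule. Munich-Wistar Frömter rats have surface glomeruli, which lets you follow that pulse close to its origin, before much fluid is reabsorbed. Lumen volume between two points divided by transit time then approximates single-nephron filtration. For illustration, a segment 100 µm long and 20 µm wide holds about 0.03 nl, giving a delay of roughly 60 ms at 30 nl/min.

The question with fifteen injections is whether the early ones alter the later readings. The added fluid totals 0.45 ml, about 3% of a blood volume of roughly 16 ml, and equals only about 23 minutes of the saline infusion. Spread over an imaging session, with redistribution and urine output, it is too little to shift filtration appreciably.

Each bolus contains just 0.3 mg of dextran, which is osmotically negligible, disperses through the extracellular fluid and is cleared by the kidneys over tens of minutes. Leftover dye will raise the background somewhat, but a nearly steady background does not move the peak of a fresh pulse, and the measurement depends on timing.

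Line scans typically take a millisecond or two, so the delay spans dozens of lines. Both peaks come from the same bolus, so differences in injection timing largely cancel. Uncertainty in locating the peaks and measuring diameter will add scatter, with no reason for it to trend with injection order.

Your readings should therefore centre near 30 nl/min, with no important drift from the first nephron to the fifteenth. Individual nephrons will vary, perhaps across roughly 20–40 nl/min, and the animal means will cluster more tightly. Average the fifteen readings within each rat and report the mean and spread of the eight animals.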